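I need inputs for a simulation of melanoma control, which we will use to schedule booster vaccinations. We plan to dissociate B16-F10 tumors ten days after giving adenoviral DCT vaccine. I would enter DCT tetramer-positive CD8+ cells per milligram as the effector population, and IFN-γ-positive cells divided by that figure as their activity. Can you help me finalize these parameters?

Those inputs would simulate too few T cells and make them too capable. Tetramer detects fewer cells than IFN-γ staining in these tumors, inflating your activity term even though the responders are impaired. Measure tetramer-positive and peptide-induced IFN-γ-positive cells in parallel aliquots, subtracting no-peptide background from the latter. Report both, treating neither as the full population. Base activity on the responders' peptide sensitivity, IFN-γ per cell, TNF-α and CD107a relative to blood and spleen. Then rerun the simulation with each count before choosing the booster schedule.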